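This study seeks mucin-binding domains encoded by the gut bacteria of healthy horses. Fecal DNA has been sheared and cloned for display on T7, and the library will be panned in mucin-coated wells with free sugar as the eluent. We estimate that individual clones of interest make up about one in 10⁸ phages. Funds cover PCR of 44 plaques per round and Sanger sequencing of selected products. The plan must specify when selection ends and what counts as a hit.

Selection will run for eight rounds, and a lack of repeated inserts at round three or four will not be grounds for stopping. Net enrichment may be only 10- to 15-fold per round despite multivalent display and competitive elution. After three rounds, 44 plaques would then have roughly a one in a thousand chance, at best, of including a given target.

The schedule follows from n = log(target odds / starting odds) / log(E), where a fraction f has odds f/(1−f) and E includes amplification. For a 10% target, the numerator is about 7 in base-ten logarithms, giving six or seven rounds. The eighth provides a margin.

Support for the assumed E is thin. We will therefore mix a known mucin binder with insertless phage at several ratios down to 10⁻⁸, monitor it by plaque PCR and adjust the schedule accordingly. Every round will be archived.

A hit must recur, be confirmed by sequencing and bind as purified protein in a multivalent assay. We accept that few sequences may survive and that outcompeted binders will be missed.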